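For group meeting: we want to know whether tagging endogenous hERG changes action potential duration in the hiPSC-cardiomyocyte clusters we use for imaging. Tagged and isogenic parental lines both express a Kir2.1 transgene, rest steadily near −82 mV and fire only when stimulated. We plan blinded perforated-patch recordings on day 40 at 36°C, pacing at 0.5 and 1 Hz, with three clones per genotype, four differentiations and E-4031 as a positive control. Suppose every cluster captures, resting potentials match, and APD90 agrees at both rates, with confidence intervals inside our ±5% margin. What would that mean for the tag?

We should ask how matching action potentials could mislead us, and the strongest candidate is Kir2.1. Extra inward rectifier current speeds the end of repolarisation and can reduce how much APD90 depends on hERG, so a tag that removed some IKr might barely register. That would matter if we were claiming that the tagged channel behaves normally in any cardiomyocyte. But we are asking about duration in our imaging clusters, and those carry Kir2.1 too. Any buffering it provides belongs to the preparation we care about, and the E-4031 response will show how much room hERG has to influence it.

Could the cells' own rhythm be hiding something? In spontaneously beating clusters, differences in rate and diastolic voltage alter both duration and channel availability, which could offset an effect of the tag. Ours are quiet, sit near −82 mV and, in this scenario, all capture with matching resting potentials. We would therefore be comparing the same cycle lengths from the same starting voltage, without having discarded awkward clusters. Slow pacing also tends to expose a shortage of IKr, so 0.5 Hz is a useful test.

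We might also wonder whether the recording or the sampling could flatten a real difference. Perforated patch limits washout, and 36°C keeps hERG gating close to physiological. Coupling averages voltage across neighbours, but they share a genotype, so a consistent tag effect would survive. Three clones per genotype and four differentiations cover the main biological variation, and intervals lying wholly inside our margin, calculated across those replicates, are positive evidence of equivalence. Noise would have widened them.

We would take the result at face value, with good confidence: the tag does not change APD90 by more than 5% in these Kir2.1-expressing clusters at day 40, at 36°C and at 0.5 or 1 Hz. That answers the question we set, and we would carry on imaging with the tagged lines without adding experiments.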